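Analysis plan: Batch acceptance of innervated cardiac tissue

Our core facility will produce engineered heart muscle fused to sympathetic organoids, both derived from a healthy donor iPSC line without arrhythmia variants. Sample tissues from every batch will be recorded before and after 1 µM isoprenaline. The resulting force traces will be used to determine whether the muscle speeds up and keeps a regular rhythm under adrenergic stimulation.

Isoprenaline will be the sole challenge. It is known to miss irregular beating when muscle and organoid carry certain KCNH2 loss-of-function variants, and testing sympathetic triggering there also requires nicotine under atropine. Both components of our tissues are non-mutant. Such tissue stays regular under nicotine with atropine as well, so the extra challenge would not alter the reading.

1. Tissues will equilibrate at the calcium concentration giving half-maximal force. Temperature and medium will be held constant, because changes in either can affect spontaneous rate.

2. A baseline trace will be collected from every tissue. Any tissue that does not beat spontaneously will be counted and reported.

3. Isoprenaline will be added to 1 µM, and the first 30 seconds will be analysed against a baseline segment of equal length.

4. Beats will be detected with identical settings in both segments. Rate in beats per minute will be calculated as 60 divided by the mean interbeat interval in seconds. Variability will be expressed as the standard deviation of those intervals.

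5. An analyst will inspect each trace for extra beats. Intervals shorten as the drug takes effect, which can change their standard deviation even when the rhythm is orderly. Smooth acceleration will therefore not be scored as irregularity.

6. Changes in rate and variability will be calculated within each tissue and summarised by batch with confidence intervals. The tissue will be the unit of analysis, since successive beats are not independent replicates.

7. The certificate will describe the muscle's adrenergic response. It will make no claim about nerve-to-muscle coupling, which a bath-applied beta agonist does not test.

Batches whose sampled tissues accelerate and remain regular in isoprenaline will be accepted.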